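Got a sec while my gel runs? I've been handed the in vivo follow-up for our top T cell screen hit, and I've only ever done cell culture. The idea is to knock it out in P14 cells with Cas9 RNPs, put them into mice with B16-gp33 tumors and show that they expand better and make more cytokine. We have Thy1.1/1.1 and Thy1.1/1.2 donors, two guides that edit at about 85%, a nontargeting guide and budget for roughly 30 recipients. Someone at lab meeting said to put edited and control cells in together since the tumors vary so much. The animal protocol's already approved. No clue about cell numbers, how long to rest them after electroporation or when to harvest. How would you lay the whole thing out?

Co-transfer is right, since each tumor gets its own control. I'd use six mice for a pilot, eight per guide against nontargeting cells, and eight with nontargeting cells in both populations. Run the three groups together with the same nontargeting partner preps. Swap the Thy1 markers in half of each group.

Inject 500,000 B16-gp33 cells subcutaneously into Thy1.2 B6 hosts, sex-matched to the donors. About three days later, activate P14 cells with anti-CD3/CD28 for 48 hours, electroporate, then expand in IL-2 at around 100 U/mL for three days. Save cells to confirm editing.

Around day eight, when tumors are roughly 5 mm across, mix the populations equally and inject 250,000 of each intravenously. Run the leftover mix on the cytometer, because recovered ratios get normalized to that input. Borrow an experienced injector, as tail veins take practice.

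Harvest tumor, draining node and spleen seven days later, or sooner if tumors approach your limit. Measure the edited to control ratio, count each population with beads, and restimulate with gp33 peptide plus brefeldin A for four to five hours to stain IFN-gamma and TNF. Analyze as pairs within mice, looking for agreement between guides.

Edited cells could also look better by suppressing their partners through competition. That may not happen in your tumors, so check by comparing each population's cells per gram and cytokine-positive fraction with its counterpart in the all-nontargeting mice. Comparisons between mice are noisier, hence the equal groups. If they're inconclusive, claim only a relative advantage.

Split the pilot between days five and ten to check timing. Raise the dose if recovery is poor, or lower it if tumors disappear. Testing tumor control would need separate transfers later.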